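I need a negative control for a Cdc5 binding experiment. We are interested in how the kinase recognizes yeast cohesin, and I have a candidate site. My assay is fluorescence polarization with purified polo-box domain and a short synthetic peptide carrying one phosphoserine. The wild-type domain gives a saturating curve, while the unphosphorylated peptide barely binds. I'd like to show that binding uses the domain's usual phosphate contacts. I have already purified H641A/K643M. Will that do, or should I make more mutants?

Yes, H641A/K643M is the right control. It becomes misleading when it is used to abolish recruitment in cells, where it leaves half or more of Cdc5's ChIP signal at cohesin sites and a cleft allele such as W517F/V518A/L530A is needed. You are measuring a purified domain binding one phosphopeptide, which is just the interaction that this mutation cripples. It also changes the very contacts you are asking about.

Titrate wild-type and mutant domains over the same concentration range, with the labeled peptide held well below the expected dissociation constant. Use the same buffer and temperature, let the samples reach equilibrium, and include peptide-only wells and the unphosphorylated peptide. As with any mutant preparation, check that the protein is soluble and folded, for example by gel filtration and a thermal melt.

Fit the wild-type curve to obtain its dissociation constant. If the mutant does not approach saturation, report a lower bound for its constant. A large loss of affinity, together with the weak binding of the unphosphorylated peptide, supports recognition through the usual phosphate contacts.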